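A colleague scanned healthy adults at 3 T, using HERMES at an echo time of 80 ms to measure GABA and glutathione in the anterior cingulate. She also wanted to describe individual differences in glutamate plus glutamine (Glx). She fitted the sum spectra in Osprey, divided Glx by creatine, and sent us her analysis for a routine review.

Although the sum uses every transient without subtraction, its Glx usually has a higher between-subject coefficient of variation (CV, SD/mean) than Glx from the GABA difference spectrum, and it can track linewidth. She should prespecify the difference estimate as exploratory, with the sum as a sensitivity analysis. Neither reliably ranks people as short-TE PRESS does, even after rescaling, so conclusions about individuals need PRESS from the same voxel. Because results are mixed across labs, she should check both CVs and both correlations with linewidth in her own data.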